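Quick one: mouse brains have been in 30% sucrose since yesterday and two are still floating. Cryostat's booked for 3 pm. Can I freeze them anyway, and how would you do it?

You can, but the floaters probably aren't fully infiltrated, so they're more likely to have ice crystal holes, especially deep in the tissue. If they're precious or you need fine morphology, cut the sunken ones today and give these another night. Mouse brains often take two days.

First, nudge them under and dislodge any bubbles. If they sink, they're ready. If they must be cut today, trim to the region you need and rock them in plenty of fresh 30% sucrose at room temperature until about 2 pm. Smaller blocks equilibrate faster, and the result is usually fine for routine staining.

To freeze, blot off the surface sucrose so the OCT grips, sit each brain in OCT for five to ten minutes, and orient it in a labeled mold. Lower the mold into isopentane chilled with dry ice to around -50 °C, keeping the liquid below the rim, until the block is white throughout. Powdered dry ice also works, though faster freezing matters more for the floaters. Avoid dunking them directly in liquid nitrogen, which tends to crack them.

Give the blocks 30 minutes in the cryostat at about -20 °C before cutting. Try one floater first and check a section under the microscope. If it looks like Swiss cheese, leave the other in sucrose.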